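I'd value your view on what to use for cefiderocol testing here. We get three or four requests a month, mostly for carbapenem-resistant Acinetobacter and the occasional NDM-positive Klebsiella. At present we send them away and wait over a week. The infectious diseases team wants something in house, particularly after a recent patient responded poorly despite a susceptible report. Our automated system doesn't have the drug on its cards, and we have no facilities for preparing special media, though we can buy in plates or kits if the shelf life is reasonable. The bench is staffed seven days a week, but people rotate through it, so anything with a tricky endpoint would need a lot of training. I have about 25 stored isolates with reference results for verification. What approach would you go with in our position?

I'd use disk diffusion in house as a screen, with reference broth microdilution for selected isolates. It gives a next-day answer on ordinary Mueller-Hinton agar, whereas the reference method needs iron-depleted broth.

Use 30 µg disks, bought-in unsupplemented plates and a 0.5 McFarland inoculum, incubating at 35°C for 16 to 20 hours under EUCAST. CLSI requires 20 to 24 hours for Acinetobacter. Check the current tables, as the two differ substantially and EUCAST offers guidance rather than clinical breakpoints for Acinetobacter.

- Verify one disk and agar combination with your 25 isolates, since brands affect results. Include resistant and borderline strains of both organisms, borrowing some if necessary, and look hardest for false susceptibility.
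- Run E. coli ATCC 25922 and P. aeruginosa ATCC 27853 with each test.
- Provide reading photographs and require a second reader, because colonies within the zone are the main difficulty.
- Refer isolates with borderline zones, results in the area of technical uncertainty or inner colonies, and any from patients failing treatment.
- Treat susceptible results as provisional for NDM producers and serious Acinetobacter infections, and send those away the same day.

A commercial microdilution kit, such as UMIC or ComASP, is the alternative if your clinicians need an MIC and you can limit reading to a few trained people. Trailing endpoints make these less suitable for rotating staff, and you should check current performance notices and shelf life before buying. I'd avoid gradient strips, which can underestimate MICs in Acinetobacter. If disks fail verification, try another agar brand before moving to a kit.

Tell the infectious diseases team that local testing will be faster but won't necessarily prevent another poor response. Heteroresistance and resistance emerging on treatment can escape even the reference method, and source control and dosing also matter. If you have that patient's isolates from before and after treatment, ask for them to be tested side by side.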